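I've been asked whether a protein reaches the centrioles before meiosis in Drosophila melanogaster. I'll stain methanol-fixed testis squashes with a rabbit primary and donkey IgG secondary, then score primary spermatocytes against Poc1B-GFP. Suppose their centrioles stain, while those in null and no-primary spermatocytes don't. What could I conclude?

An antibody spot on a germline centriole makes me pause, since a secondary with its own attraction to a structure can imitate localization. Most tested goat and donkey IgGs do this, inexplicably, in mature fly sperm. There I'd want VHH or IgY detection and a mature-sperm blank, because younger cells give false reassurance.

But that error requires a claim about mature sperm, and mine concerns spermatocytes. Their centrioles don't show the binding where it has been checked, and my controls are at the very stage I'm scoring. The blank would clear the secondary, and the null would tie the signal to the protein.

I could conclude that it is at the centrioles before meiosis. I'll use the donkey secondary as written.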